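Dear Colleague,

To find ketones in natural organic matter, chemists convert them to amines that a mass spectrometer can pick out. A middling dose of labelling reagents works best, while a large excess gives almost as little as an underdose. Nobody knows why.

Spectroscopists detect berberine by letting it clump silver particles, which then amplify its Raman signal. Past a certain concentration the signal fades, perhaps because the particles become recharged and repel each other. Each dose curve has a summit where one expects a plateau.

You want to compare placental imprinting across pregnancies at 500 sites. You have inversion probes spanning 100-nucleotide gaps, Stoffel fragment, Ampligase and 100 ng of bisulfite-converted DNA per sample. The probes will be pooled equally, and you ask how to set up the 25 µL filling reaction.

You must choose how hard to drive a conversion, and overshooting can give less product, often because rival outcomes gain ground. Like the labelling reagents or berberine, dNTPs invite excess. Matching them to the polymerase's Km could leave you with empty and chimeric circles, and little imprinting data. The mechanism remains untested.

More dNTP can yield fewer inserts here, and the starting range comes from experience: use 5–50 nM, for 16 hours near 50 °C. Even 5 nM supplies about fifty times what your gaps could consume. Since success varies between laboratories, try 5, 50 and 500 nM at both 50 and 53 °C before committing samples. Sequence each, and select for a high share of insert-bearing reads and the most targets covered. Budget for usable data from roughly half your sites.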